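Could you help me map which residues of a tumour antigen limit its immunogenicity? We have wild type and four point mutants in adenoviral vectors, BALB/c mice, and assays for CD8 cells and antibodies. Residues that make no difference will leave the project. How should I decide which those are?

You would be seeking small differences with a very powerful delivery system, and excess tends to blur distinctions. In brain organoids, prolonged production of the messenger cAMP redirects cell fate whether it occurs in cilia or cytosol, possibly by overwhelming their separation.

Adenovirus can likewise make a better antigen tie with wild type, so you could dismiss an important residue. Dilution may not help, possibly because fewer cells are transduced while each still makes plenty.

Before dropping a tied mutant, compare it with wild type as mRNA in lipid nanoparticles. Start at 1.5 µg intramuscularly, prime and boost, with ten mice per group. Pilot wild type first, choosing a dose that gives responses above background but clearly below the adenoviral level.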